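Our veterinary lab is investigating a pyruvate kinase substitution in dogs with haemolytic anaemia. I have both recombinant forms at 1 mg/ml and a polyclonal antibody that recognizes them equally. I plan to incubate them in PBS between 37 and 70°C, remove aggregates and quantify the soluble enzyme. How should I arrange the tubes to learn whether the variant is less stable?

Use four rows: normal and variant in PBS, then normal and variant in 30% Ficoll. Red cells hold roughly 330 grams of haemoglobin per litre, and that crowding promotes protein association. With PBS alone, you could get identical curves from enzymes that differ in crowded surroundings.

1. Dilute each enzyme to 250 μg/ml with either PBS or PBS containing 40% (w/v) Ficoll 70.
2. Incubate all rows together for two hours, with three tubes per temperature and unheated partners at 4°C.
3. Cool, adjust everything to the same low Ficoll content, and spin at 10,000 × g for 20 minutes.
4. Plot soluble antigen relative to the unheated partners and find each half-loss temperature.
5. Calculate (variant − normal) in Ficoll minus (variant − normal) in PBS. Report both gaps and their difference with confidence intervals.

A negative answer means that Ficoll penalizes the variant more. Support for generalizing this effect is slight, so check any finding across several Ficoll concentrations and against dextran and sucrose. Compare enzyme activities at canine body temperature too.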